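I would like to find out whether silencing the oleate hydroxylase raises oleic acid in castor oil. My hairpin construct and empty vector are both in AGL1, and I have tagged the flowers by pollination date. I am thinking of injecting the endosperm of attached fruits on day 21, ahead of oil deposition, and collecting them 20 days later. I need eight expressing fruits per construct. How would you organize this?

Move your injections to about day 40, the peak of oil synthesis. At day 21, or even day 30, you would lose virtually everything to abortion before collection. Deliver about 300 µL at optical density 0.2 through a 0.33 mm needle, with a second hole in the seed as a vent. Even so, budget for losing 50–60%. Divide the fruits needed by the product of the surviving and expressing fractions. If half the survivors express, which you should check, that means 8 ÷ (0.4 × 0.5) = 40 fruits per construct. Inject controls at the same age.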